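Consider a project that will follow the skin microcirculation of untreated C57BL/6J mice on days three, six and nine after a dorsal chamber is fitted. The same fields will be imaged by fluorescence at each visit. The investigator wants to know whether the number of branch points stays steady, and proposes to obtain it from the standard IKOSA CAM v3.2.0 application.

Automated branch counts arise when software traces vessels and marks where the traced lines meet. This application, trained on chick membrane and fundus photographs, marks up to roughly tenfold more junctions in chambers than a person does. Meshes drawn within thick vessels and duplicated junctions are probably responsible, perhaps alongside differences in counting rules. Neither similar total length nor a plausible overlay validates the count. The investigator should therefore examine the largest vessels first, settle whether capillaries qualify, and have a single observer trace, skeletonize and count junctions by hand for all three days.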